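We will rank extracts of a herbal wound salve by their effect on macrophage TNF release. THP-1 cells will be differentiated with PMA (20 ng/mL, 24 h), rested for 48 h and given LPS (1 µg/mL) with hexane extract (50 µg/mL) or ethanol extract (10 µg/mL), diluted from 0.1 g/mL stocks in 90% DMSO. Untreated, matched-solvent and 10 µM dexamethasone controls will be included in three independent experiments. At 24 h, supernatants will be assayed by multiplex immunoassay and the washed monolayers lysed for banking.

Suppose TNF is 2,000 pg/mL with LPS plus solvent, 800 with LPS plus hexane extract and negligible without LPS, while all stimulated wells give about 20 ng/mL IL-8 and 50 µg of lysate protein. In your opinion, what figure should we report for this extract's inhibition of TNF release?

I'll follow the TNF from cell to reading, starting with whether fewer healthy cells were making it. A greasy extract could damage macrophages, but explaining this drop would take the loss of roughly 60% of them. Dead cells would largely wash away, yet the monolayers retain the same 50 µg of protein, and IL-8 output is unchanged. IL-8 alone would be weak evidence if it were near the assay ceiling, but together these make toxicity on that scale unlikely. DMSO is only 0.045% and is matched.

Next I wonder whether lipid could trap the LPS or the secreted TNF. At 1 µg/mL, LPS is in large excess, so nearly all of it would have to disappear, which fits poorly with intact IL-8 induction. TNF is a soluble protein in medium, and I see no particular reason for 50 µg/mL of extract to remove or mask most of it.

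With negligible unstimulated background, the calculation is (2,000 − 800)/2,000. I would report 60% inhibition of LPS-induced TNF release at 50 µg/mL and 24 h, relative to matched solvent, with IL-8 and adherent protein unchanged. I'd keep the dose beside that figure in the ranking, since the ethanol extract is tested at a fifth of it.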